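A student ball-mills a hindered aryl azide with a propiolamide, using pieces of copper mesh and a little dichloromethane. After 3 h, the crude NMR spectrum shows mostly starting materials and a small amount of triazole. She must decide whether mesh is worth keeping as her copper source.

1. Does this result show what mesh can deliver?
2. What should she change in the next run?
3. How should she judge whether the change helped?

1. No. With bulky partners, a short run without a reductant can understate the attainable yield severalfold.
2. She should add 1.0 equivalent of sodium ascorbate, even though the copper is metallic, and mill at 30 Hz for 6–8 h. Ascorbate may free Cu(I) from surface oxides and keep it reduced, although this is unproven.
3. The evidence covers few substrates, so she should compare runs with and without ascorbate at 3, 6 and 8 h by NMR against an internal standard, continuing while conversion rises.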